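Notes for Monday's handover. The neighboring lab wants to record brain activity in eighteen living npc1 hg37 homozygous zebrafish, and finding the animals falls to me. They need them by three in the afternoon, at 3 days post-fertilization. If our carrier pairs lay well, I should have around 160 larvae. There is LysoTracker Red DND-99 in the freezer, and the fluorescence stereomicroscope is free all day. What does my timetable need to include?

I must set aside 2 hours in dye-free egg water between staining and choosing. My instinct would be to look while the stain is freshest, but at that point mutants of this age are only a little brighter than everyone else. After the wait, their olfactory placodes are still strongly stained and those of their siblings are not. A blind pick of eighteen would contain four or five homozygotes, whereas this pick should be nearly all homozygotes.

Working back from the deadline gives me this schedule.

1. Until Monday, I'll keep the clutches at 28.5°C.
2. At 9:15, I'll give the larvae two rinses in fresh egg water and make up the dye at 1:1000, which is 10 µl in 10 ml of egg water.
3. From 9:30 to 10:30, they'll stain in the dark.
4. At 10:30, I'll rinse them three times and transfer them to egg water without dye.
5. From 10:45 to 12:45, I'll leave them alone. If the morning runs late, I won't recover the time from this step.
6. At 12:45, I'll anesthetize them in 0.16 mg/ml tricaine and mount them in 3% methylcellulose.
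7. At the stereomicroscope, I'll look at the two placodes at the front of each head and keep the animals in which they remain strongly red.

About forty of 160 larvae should be homozygous. I can't promise to find all forty, because the share this sort misses is unknown. For the same reason, the dim dish gets labeled "genotype unknown" and won't be offered as confirmed controls.

I'll reserve the microscope from 12:45 to 2:15, let eighteen larvae with bright placodes recover in fresh egg water, and carry them next door by three.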